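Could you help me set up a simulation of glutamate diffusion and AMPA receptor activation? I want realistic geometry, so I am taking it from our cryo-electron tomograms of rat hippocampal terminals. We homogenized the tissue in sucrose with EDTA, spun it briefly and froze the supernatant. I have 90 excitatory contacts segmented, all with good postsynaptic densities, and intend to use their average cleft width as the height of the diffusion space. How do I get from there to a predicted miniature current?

Settle the height first, because your average may not describe a living synapse. Terminals that retain only an open patch of postsynaptic membrane can have clefts near 40 nm, against roughly 31 nm in intact cells, however good the density looks. Those facing a sealed compartment stay around 32 nm. Once glutamate has spread across the gap, its concentration scales inversely with height, so a cleft 30% too tall dilutes it by nearly a quarter.

1. Trace every postsynaptic membrane in three dimensions and label it sealed, open or uncertain.
2. Average each class separately within each preparation. Evidence for the widening is limited and may depend on the buffer, so see whether open minus sealed is consistently positive.
3. Compare the sealed mean with intact synapses measured the same way. Use it if they agree, and otherwise use the intact value.
4. If you measured between bilayer centers, subtract 4–5 nm to obtain the fluid gap.
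5. Release one vesicle's glutamate into that space, run your receptor kinetic scheme, and multiply the number of open channels by the single-channel current. Repeat across your accepted heights.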